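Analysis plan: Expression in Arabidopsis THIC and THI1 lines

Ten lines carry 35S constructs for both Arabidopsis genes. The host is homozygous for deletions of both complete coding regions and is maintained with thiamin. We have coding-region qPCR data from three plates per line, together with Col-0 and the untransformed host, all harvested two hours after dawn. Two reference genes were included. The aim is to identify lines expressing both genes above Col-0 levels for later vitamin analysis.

Expression will be analyzed by ordinary relative quantification using the existing data. Shared coding-region primers are ambiguous when native genes are present alongside the transgenes. In those plants, both totals can remain near normal while free thiamin increases over tenfold, apparently through repression of native THIC and even of THI1, which lacks a riboswitch. Our host has neither native coding region, so all target signal in these lines comes from the constructs. Further construct-specific assays would add nothing.

For each plate, ΔCt will be the target Ct minus the mean reference Ct. Subtracting the mean Col-0 ΔCt gives ΔΔCt, and fold expression will be calculated as 2^(−ΔΔCt), after confirming near-doubling in each cycle. Plates will be the biological replicates, with confidence intervals calculated on the Ct scale. The untransformed host will serve as the negative control.

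Lines clearly above Col-0 for both genes will advance. A value near one will be reported as transgene expression at about the wild-type level. Vitamin content will then be established by measuring thiamin and each of its phosphates separately.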